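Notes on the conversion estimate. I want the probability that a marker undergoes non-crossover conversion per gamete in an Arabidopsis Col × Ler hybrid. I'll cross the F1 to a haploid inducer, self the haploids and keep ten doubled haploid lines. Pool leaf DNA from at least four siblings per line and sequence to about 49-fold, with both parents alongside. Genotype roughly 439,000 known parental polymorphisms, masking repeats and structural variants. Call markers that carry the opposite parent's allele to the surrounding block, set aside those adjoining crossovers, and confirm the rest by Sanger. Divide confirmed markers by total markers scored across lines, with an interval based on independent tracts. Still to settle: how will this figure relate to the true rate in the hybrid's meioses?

Each doubled haploid preserves one F1 gamete, so I am sampling ten meiotic products and about 4.4 million marker opportunities. Selfing a homozygous line adds no further detectable conversion, and pooling siblings simply recovers that gamete's genotype.

Could mutations during the haploid generation masquerade as conversions? A mutation would have to hit a known marker and produce exactly the other parent's allele. At roughly 7 × 10⁻⁹ substitutions per site per generation, with about a third giving the right base, I expect around 0.01 false events in the whole experiment. Even a tenfold increase gives only 0.1, so I can dismiss this.

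Mismapping could matter more for such rare events, but masking, sequenced parents, 49-fold coverage of homozygous calls and Sanger confirmation address it well. I just need the same filters for numerator and denominator. Tracts covering no marker are invisible, but that does not bias a per-marker probability.

I therefore expect an approximately unbiased estimate of non-crossover conversion per marker per gamete, for the scorable markers and the F1 sex used in the cross. It will be imprecise because tracts will be few, which my interval will reflect. It needs no correction, although the rate per meiosis across all four products would be about four times higher.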